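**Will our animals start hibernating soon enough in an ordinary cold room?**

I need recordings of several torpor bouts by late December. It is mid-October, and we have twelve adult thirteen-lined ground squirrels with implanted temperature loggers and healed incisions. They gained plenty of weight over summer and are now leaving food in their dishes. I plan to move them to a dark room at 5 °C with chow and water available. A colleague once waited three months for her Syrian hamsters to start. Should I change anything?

**Best answer**

Your plan is fine. Your colleague's delay is typical of Syrian hamsters, which are facultative hibernators that store food and eat between bouts. Plentiful food postpones their entry. For hamsters weighing 115–135 g, three weeks of cold and short days followed by daily rations of 10 g, 5 g and then 3 g can shorten the wait to about a month.

You have thirteen-lined ground squirrels, however. They are obligate hibernators that live on body fat and follow an internal annual rhythm. By October, yours have fattened and are losing their appetite on their own. A full dish will not impose the hamster's long delay, so proceed as usual.

1. Confirm that your animal approval covers the housing conditions. Agree with your veterinarian on weight-loss and bout-length limits for rewarming and feeding.
2. Weigh and examine each squirrel, and keep any thin or unwell animal in the warm room.
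3. Set the loggers to record core temperature at least every 90 minutes, or more often if you want the shape of each rewarming.
4. House the animals singly with ample nesting material, and move them to the dark room at 5 °C with chow and water.
5. Check them quietly every day under dim red light. Watch or film torpid animals for about five minutes to confirm breathing, and get veterinary help immediately if you cannot detect it.
6. Once torpor is established, follow your colony's normal winter husbandry.
7. Record first entry separately from continued cycling. Count a cycle as complete only when deep torpor ends in spontaneous rewarming.

Prepared squirrels generally enter torpor within days to a few weeks at this season, which should leave time for several bouts before your deadline.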